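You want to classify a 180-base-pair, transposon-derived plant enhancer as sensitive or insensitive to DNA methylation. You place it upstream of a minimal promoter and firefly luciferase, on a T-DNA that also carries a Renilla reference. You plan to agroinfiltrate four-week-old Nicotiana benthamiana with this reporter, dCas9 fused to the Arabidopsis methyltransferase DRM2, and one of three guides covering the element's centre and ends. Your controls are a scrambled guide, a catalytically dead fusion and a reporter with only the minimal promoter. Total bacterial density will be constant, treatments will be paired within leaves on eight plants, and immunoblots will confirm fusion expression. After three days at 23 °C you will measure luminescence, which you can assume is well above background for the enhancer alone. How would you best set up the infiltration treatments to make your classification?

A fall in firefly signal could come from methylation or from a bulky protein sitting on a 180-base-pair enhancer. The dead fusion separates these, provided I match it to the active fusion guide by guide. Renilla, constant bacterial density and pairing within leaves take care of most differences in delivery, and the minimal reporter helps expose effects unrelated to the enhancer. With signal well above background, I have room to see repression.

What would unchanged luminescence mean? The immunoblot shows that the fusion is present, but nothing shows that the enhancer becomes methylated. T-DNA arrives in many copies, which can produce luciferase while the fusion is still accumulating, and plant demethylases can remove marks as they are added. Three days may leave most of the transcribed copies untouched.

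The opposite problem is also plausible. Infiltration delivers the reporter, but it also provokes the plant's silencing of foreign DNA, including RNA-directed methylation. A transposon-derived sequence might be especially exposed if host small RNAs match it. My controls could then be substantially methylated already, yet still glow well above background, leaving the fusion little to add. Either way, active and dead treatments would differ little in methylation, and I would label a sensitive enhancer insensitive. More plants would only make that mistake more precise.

What treatment would create a contrast if the leaf has already methylated the element? Sequencing would diagnose the situation but leave me without a classification. Removing the marks would test them directly, and a targeted demethylase has most to work on precisely when DRM2 has least. Since I do not know the starting state, I need both enzymes.

I will add the TET1 catalytic domain fused to dCas9 and a catalytically dead version, matched within leaves for the central guide, each end guide and the scrambled guide. The DRM2 pairs and minimal reporter will remain, all at the same total bacterial density. For each enzyme, I will divide the targeting-to-scrambled ratio of normalized firefly by the same ratio for its dead version. With TET1, a value consistently below one means that methylation supports the enhancer, and a value above one means that it represses it. The directions reverse for DRM2.

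Either response will classify the element as sensitive. Before accepting a null result as insensitivity in this assay, I will require bisulfite sequencing of nuclear DNA, which limits contamination by bacterial plasmid, to show that methylation really moved.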